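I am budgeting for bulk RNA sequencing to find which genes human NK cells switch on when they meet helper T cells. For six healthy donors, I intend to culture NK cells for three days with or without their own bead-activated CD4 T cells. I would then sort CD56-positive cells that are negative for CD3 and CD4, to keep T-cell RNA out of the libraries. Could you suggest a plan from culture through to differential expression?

Change the sort first, because no analysis can recover cells you never sequenced. In these co-cultures, CD3 transfers from T cells onto a fraction of the NK cells, and many NK cells stain dimly for CD4. Excluding CD3 alone removes roughly 5–40% of them, and only from the co-culture arm. Your gene list could then reflect which cells were kept as well as how they responded.

1. Stain each donor's purified NK cells with 5 µM CFSE for 10 minutes at room temperature, wash, and divide them between the two conditions.
2. On day three, sort live, CFSE-positive singlets, including cells dimmed by division. Record CD3 and CD4 without gating on them. The label and a strict singlet gate are what keep T cells out.
3. Prepare libraries from similar cell numbers, processing each donor's pair together.

Don't reject a library for CD4 transcripts alone, since the NK cells may make their own CD4. Sequence the whole labelled population from both arms, and test for the effect of co-culture with donor as a blocking factor.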